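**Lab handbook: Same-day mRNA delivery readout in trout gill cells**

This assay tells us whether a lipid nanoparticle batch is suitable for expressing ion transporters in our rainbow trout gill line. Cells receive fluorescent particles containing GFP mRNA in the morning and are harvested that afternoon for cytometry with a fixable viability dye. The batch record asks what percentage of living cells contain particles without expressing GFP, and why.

1. Back-gate particle-positive, GFP-negative events onto scatter against untreated cells, because particles can rapidly create damaged cells with low forward scatter that carry cargo but barely express.
2. Stain unfixed, treated cells with propidium iodide and Annexin V in calcium-containing buffer, because fixable dyes may miss roughly half the damaged cells. This gap is established only for eFluor 450 in HeLa, so compare the stains here.
3. Record shifted, stain-positive cells separately as damaged, so that toxicity remains visible.
4. Consider slow expression or poor endosomal escape only for stain-negative cells with normal scatter, since injury mimics both.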